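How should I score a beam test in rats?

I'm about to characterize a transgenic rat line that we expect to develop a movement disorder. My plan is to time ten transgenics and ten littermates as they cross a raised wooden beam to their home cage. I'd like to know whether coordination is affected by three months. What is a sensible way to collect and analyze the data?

Record how well they cross as well as how quickly, and don't assume that affected rats will be slower. In two mouse models of Huntington's disease, BACHD and young N171-82Q, impaired animals can finish ahead of controls despite rotarod deficits. Even in mice the results differ among labs, so for your rats this is a risk to check at your chosen age, on your beam.

Video each run and code the files to hide genotype. Score duration, pauses, slips, slides and falls, and use two-sided comparisons. Test the same rats on a rotarod too, since counting slips can miss a deficit.

If transgenics are faster but have more errors or worse rotarod scores, duration alone is misleading. In that case, see whether the gap survives removing sliding trials and, separately, subtracting pauses. Similar durations with extra errors mean that timing misses the problem. If they're slower even with pauses removed, the conventional interpretation is reasonable.

Adopt crossing time as your endpoint only once you have seen it agree with the other measures.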